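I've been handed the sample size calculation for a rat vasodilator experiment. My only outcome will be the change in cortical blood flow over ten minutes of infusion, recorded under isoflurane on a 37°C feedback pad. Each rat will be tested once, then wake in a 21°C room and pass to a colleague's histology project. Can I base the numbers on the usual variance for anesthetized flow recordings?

There is a stretch here when artificial regulation has stopped and natural regulation may not have resumed. Anything measured during or after such a lapse can carry its imprint. Rats left unwarmed at 21°C can reach about 34.5°C some 45 minutes after isoflurane, probably because their heat control is still blunted, and that could alter a later infarct measurement.

These rats may well cool too, which matters for their aftercare and for my colleague. But my last data point is saved while the pad is still working, and no rat returns for another session. Later cooling cannot change an earlier recording. I'll use the usual variance, choose the smallest flow difference worth detecting, and calculate group sizes with no added allowance for postoperative temperature.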